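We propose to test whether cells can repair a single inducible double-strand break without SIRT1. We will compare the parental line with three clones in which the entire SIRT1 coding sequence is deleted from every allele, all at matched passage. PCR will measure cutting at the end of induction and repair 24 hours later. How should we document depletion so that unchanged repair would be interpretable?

Review: A negative result at one site calls for care, since a site with tiny requirements can be supplied by whatever survives suppression. Pichia yeast that secrete a protein strongly can stain fully on colony blots without inducer, probably because a little leaky production accumulates and saturates the stain. With SIRT1 siRNA, the corresponding danger is that protein still reaches the break despite a convincing western, making it look dispensable. That design would need occupancy and local histone acetylation followed throughout repair.

However, leftover protein needs a source, and your clones have no coding sequence from which to make any. Ordinary validation is enough. Confirm the deletion by genomic PCR, show a western beside the parental line, and proceed without a chromatin time course. If cutting and repair match the parent in all three clones, conclude that these cells can repair this break by 24 hours without SIRT1.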